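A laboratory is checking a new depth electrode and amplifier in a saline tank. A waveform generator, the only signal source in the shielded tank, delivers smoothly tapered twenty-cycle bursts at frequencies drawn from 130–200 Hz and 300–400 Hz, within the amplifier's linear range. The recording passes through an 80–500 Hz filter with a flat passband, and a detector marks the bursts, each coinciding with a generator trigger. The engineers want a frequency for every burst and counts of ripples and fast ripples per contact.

Each recorded burst arises as a sinusoid multiplied by an envelope, x(t) = a(t) cos(2πf₀t). Multiplication in time shifts the envelope's spectrum A to the carrier frequency, so at positive frequencies the power is approximately proportional to |A(f − f₀)|². This is a lobe centered on f₀. For a typical smooth taper of duration D, it extends about 2/D to either side.

A filter with response H changes the power to |H(f)|²|A(f − f₀)|². The maximum can therefore move only if the gain varies across the lobe.

That happens in brain recordings when a brief gamma burst is centered below 80 Hz. The filter removes its center and passes its upper flank, leaving a false ripple peak. Such data require measurement on the unfiltered signal, with a search extending below the band.

Here, however, every event comes from a generator running between 130 and 400 Hz. Twenty cycles give D = 20/f₀, so the lobe extends about 0.1f₀ each way. The slowest burst occupies roughly 117–143 Hz and the fastest roughly 360–440 Hz. The gain is constant over all of these lobes, and multiplying by a constant leaves a maximum where it was. The filtered trace thus gives the correct frequency, and the ordinary procedure follows.

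1. Cut each burst from the filtered recording, including both tapered ends.

2. Compute its Fourier power spectrum, padding with zeros to obtain a fine frequency grid.

3. Take the largest peak between 80 and 500 Hz as its frequency.

4. Count it as a ripple below 250 Hz and as a fast ripple otherwise. No generated frequency lies near that boundary.

5. Sum the two classes for each contact.

There is no need for a lower search or a gamma category, because nothing in the tank produces events that would fall there.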